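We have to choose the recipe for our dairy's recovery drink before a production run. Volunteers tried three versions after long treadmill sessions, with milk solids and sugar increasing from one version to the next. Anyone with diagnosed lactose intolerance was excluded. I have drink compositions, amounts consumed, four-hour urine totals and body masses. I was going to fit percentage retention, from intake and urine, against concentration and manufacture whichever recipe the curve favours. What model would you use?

Correct the retention values before choosing a model. They count water lost in stool as kept, and that error may grow with concentration. After hard exercise, even your screened volunteers can fail to absorb a large sugar load, which then holds water in the bowel. The curve could steer you towards a recipe that merely shifts losses from urine to stool.

1. Convert existing intakes to water by removing the solids and adding any other water consumed. List lactose and carbohydrate per kilogram for each recipe.
2. Ask volunteers about bowel movements during and after each visit. Mark current retention values as upper bounds.
3. Work out what would erase the leader's margin. At matched water intake, divide its mean urine saving by 0.75 and by 0.90. A 100 ml saving, for instance, would vanish with about 110–130 g of extra stool per person, or one large loose stool among five people.
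4. Rerun the candidates, collecting urine and stool separately for at least four hours. This is the step to pay for. Weigh each stool, record consistency, enter zero for none, and follow up on later diarrhoea.
5. Precede visits with a day low in fermentable carbohydrate. Track symptoms and breath hydrogen from baseline at 30-minute intervals. Rises over 10–20 ppm flag likely malabsorption without quantifying water loss.
6. Deduct urine, stool mass × water fraction, and sweat and respiratory losses from water consumed, using fractions from 0.75 to 0.90. Check against plasma osmolality, plasma volume and nude mass, although mass includes unabsorbed fluid.
7. Model the corrected values with recipe as a category and a separate intercept for each volunteer. Plot individuals too.

If the best recipe depends on the fraction, hydration is unresolved, so choose on tolerance, nutrition and cost. Evidence for this effect is slim, and your strongest recipe could still win.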